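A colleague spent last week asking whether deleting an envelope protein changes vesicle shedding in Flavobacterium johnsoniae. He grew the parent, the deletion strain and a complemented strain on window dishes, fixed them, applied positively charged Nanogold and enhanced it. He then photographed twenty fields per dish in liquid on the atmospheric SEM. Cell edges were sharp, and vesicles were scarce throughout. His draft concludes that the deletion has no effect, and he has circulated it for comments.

Add an osmium–thiocarbohydrazide–osmium, uranium and lead counterstain after the gold, and count again. Until the lipid itself carries metal, these pictures cannot distinguish few vesicles from poorly visible ones. Sharp cell edges offer no reassurance, because a label that outlines a whole bacterium probably puts too little gold on a vesicle. Even a large strain difference could be hidden.

The repeat will take two days, in the hood and at room temperature apart from the overnight step. Begin with 30 minutes of fixation in 1% paraformaldehyde and 3.5% glutaraldehyde, buffered with 0.1 M phosphate at pH 7.4, and rinse. Follow with 20 minutes of 6 µM positive 1.4 nm Nanogold and 10 minutes of enhancement, washing in distilled water after both. Three three-minute changes are a sensible start. Then rinse with 0.15 M cacodylate plus 2 mM calcium chloride, pH 7.4.

Continue with the missing treatments, repeating the water washes after every one:

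1. Incubate for 20 minutes in the cacodylate buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide.
2. Allow 20 minutes in filtered 1% thiocarbohydrazide, which lets more osmium attach.
3. Supply that osmium as a 2% aqueous tetroxide solution for 30 minutes.
4. Refrigerate overnight at 4 °C under 2% aqueous uranyl acetate.
5. End with 2 minutes in 0.4% lead citrate.

Add about 10 mg/mL glucose against beam-generated radicals, and photograph at 30 kV, going no higher than about 20,000×.

I would accept a negative result only if purified vesicles or a known overproducer showed up, with a gold-only dish alongside for comparison. The improvement is known only qualitatively, and the share still missed is unknown. Include stained medium so that precipitates are not scored, and look for budding by negative-stain TEM. The revised draft should give vesicles per cell and per 100 µm², and restrict its claim to roughly 2–3 µm from the film unless the supernatant is also measured.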